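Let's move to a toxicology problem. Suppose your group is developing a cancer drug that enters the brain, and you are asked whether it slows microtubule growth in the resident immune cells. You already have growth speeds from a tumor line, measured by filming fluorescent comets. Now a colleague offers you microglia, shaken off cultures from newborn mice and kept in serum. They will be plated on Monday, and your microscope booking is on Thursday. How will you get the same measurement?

You might rule out AAV, since everyone says microglia resist it and single-stranded genomes take a week. You would then spend time developing mRNA delivery that you probably don't need. In this preparation, ordinary AAV-DJ expresses in a day or two.

So buy it single-stranded, with CBh driving a plus-tip-binding peptide fused to eGFP. On Tuesday, give each cell 5 × 10^4 genomes. Cells times dose over titer gives your volume: for 40,000 cells and 10^12 genomes per milliliter, that's two microliters. On Thursday, record five-minute movies with drug or vehicle. The cells will look evenly dim, and you want that, because excess reporter obscures the tips you're measuring.

Will it work in your hands? The evidence is from a single lab, and others have had uneven success. Rehearse with a third of the dose, the full dose and triple, and take the lowest that tracks well. The virus should leave inflammatory transcripts at baseline, but verify that against untreated cells, with LPS as your positive control, before attributing anything to your drug.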